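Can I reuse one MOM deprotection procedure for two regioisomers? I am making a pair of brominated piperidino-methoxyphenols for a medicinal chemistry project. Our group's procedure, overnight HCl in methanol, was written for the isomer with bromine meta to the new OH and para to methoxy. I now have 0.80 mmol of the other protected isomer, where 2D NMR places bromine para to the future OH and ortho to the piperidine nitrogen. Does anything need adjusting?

Yes, change the acid to HBr. Success with the first isomer does not carry over, because in your new one the hydroxyl and amino groups both activate the carbon holding bromine. With that arrangement, HCl can give you a mixture of the desired bromide, the debrominated arene and the aryl chloride, and the last may be difficult to remove.

The probable cause is protonation at that carbon, followed by transfer of bromine to a halide ion. When the halide is chloride, the resulting mixture can chlorinate the ring. When it is bromide, you get Br₂, which can simply put bromine back. That is why swapping the counterion is a better first move than cooling or shortening the HCl reaction.

These amounts cover your whole batch, but run a tenth first. The method has been demonstrated only narrowly, and the mechanism is not proven.

1. Start from the free base, since a hydrochloride would bring chloride back in. Do not add an electron-rich scavenger, which could intercept the bromine.
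2. Dissolve the 0.80 mmol in 8 mL of dry methanol and bring it to −60 °C in a fume hood.
3. Add 0.24 mL of acetyl bromide (about 4 equivalents) dropwise. It reacts exothermically with methanol to supply HBr.
4. Keep it cold for 30 minutes, then give it about 12 hours at room temperature and check that the MOM ether is consumed.
5. Strip the solvent under vacuum, with no aqueous wash. The residue is your hydrobromide.
6. Run LC-MS on the crude. Your product shows a 1:1 isotope pair. Subtract 44 from its lighter ion to look for the chloride's 3:1 pair, and 78 to look for the halogen-free arene. A correct aromatic splitting pattern is insufficient, because the chloride shares it.
7. Get an elemental or halide analysis before reporting a yield, since the ring-bound nitrogen can be protonated and the HBr counts toward the mass.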